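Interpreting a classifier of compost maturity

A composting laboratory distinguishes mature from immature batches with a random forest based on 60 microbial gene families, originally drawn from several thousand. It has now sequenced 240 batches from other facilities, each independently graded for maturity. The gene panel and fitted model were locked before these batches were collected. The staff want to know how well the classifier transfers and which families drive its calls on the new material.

Apply the model unchanged and explain its predictions with ordinary SHAP values. First calculate AUC on the new batches, with a confidence interval. If discrimination is adequate, compute each family's contribution to each prediction. Order the families by mean absolute contribution, and plot signed contributions against abundance to show direction.

More care over the importance measure is needed when a shortlist is being discovered by cutting rankings at their knees and retaining only features common to all splits. A single miss then excludes a feature, and SHAP can leave few or none where Gini importance averaged over about 20 forests preserves more at similar accuracy. Repeated pruning can also shed informative features when classes separate readily. Reports on the Gini advantage differ, so anyone building such a list should compare selection frequencies under both measures on the same splits.

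Here, however, the panel is locked. No ranking controls membership, and nothing is pruned or intersected. The standard analysis is therefore appropriate. Report all 60 families, remembering that correlated families may share credit and that contributions describe the model without establishing biological causes.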